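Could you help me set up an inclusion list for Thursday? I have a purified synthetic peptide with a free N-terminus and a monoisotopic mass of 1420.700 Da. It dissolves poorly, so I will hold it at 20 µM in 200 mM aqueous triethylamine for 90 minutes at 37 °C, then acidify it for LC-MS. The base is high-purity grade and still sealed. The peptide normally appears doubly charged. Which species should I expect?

The usual approach is to list only the parent, since a tertiary amine should leave it unchanged, but that overlooks the acetaldehyde that even unopened triethylamine can contain. It can condense with your N-terminus, giving a Schiff base 26.016 Da heavier.

1. List both doubly charged ions, the parent at m/z 711.357 and the possible adduct at 724.365. Acidification may not remove the adduct completely.

2. Fragment the heavier ion if it appears. N-terminal attachment moves the b series and leaves the y series in place.

3. Prepare a protected sample by adding 16 mM n-propylamine to the 200 mM base. Let this stand for 20 minutes at room temperature so that the primary amine captures the aldehyde, and only then add peptide.

4. Inject that sample beside your original preparation and a control without triethylamine. Only the original should show the adduct.

I cannot predict its abundance. The controlled evidence covers a few peptides in molar amine, so your peak may be small, and these injections will tell you.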